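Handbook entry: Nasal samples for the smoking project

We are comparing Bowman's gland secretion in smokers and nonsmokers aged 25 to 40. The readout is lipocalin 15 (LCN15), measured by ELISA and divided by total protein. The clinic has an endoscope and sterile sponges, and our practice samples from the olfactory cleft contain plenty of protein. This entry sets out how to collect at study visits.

Use a small head-down lavage. Even a precisely placed, protein-rich sponge probably holds mostly respiratory mucus.

1. Have the volunteer kneel, forehead on the floor, so saline can pool in the cleft.
2. Instill 1 mL of 37°C saline into one nostril and wait one minute. Upright or larger rinses may not be equivalent.
3. Catch the drainage as they stand, snap-freeze it, and store at −80°C to preserve proteins.
4. Divide LCN15 by total protein to cancel dilution.

Expect roughly ten times the sponge's ratio. Evidence is limited, so confirm enrichment over respiratory mucus.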